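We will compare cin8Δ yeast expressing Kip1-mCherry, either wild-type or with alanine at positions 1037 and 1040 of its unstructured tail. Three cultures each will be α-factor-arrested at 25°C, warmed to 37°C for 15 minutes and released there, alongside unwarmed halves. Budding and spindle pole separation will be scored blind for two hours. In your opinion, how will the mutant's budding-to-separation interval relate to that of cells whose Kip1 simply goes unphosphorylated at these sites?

The mutant's interval should be about the same as that of cells whose Kip1 simply goes unphosphorylated at these sites. Alanine cannot accept a phosphate and is otherwise a small change from serine or threonine.

One might wonder whether the substitutions destabilise Kip1 at 37°C, so that a delay would really reflect a shortage of motor. That would be plausible for residues packed into the motor domain or a coiled coil, but an unstructured tail has no fold for heat to disrupt, and two alanines there are unlikely to affect folding elsewhere. If the phosphates themselves protect Kip1 from turnover, unphosphorylated Kip1 would lose that protection too, so the comparison would still hold.

The design suits the question. Without Cin8, pole separation depends heavily on Kip1, and timing from budding allows for differences in recovery from α-factor. Both strains share the tag and the warming. If these phosphorylations promote separation, the mutant will show a longer interval than wild-type, and if they are dispensable, the intervals will match.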